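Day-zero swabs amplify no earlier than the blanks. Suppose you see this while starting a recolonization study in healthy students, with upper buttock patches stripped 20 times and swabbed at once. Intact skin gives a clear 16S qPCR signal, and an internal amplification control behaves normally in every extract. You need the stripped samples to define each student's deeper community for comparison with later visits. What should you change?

The likely fault is sampling depth. Most bacterial DNA recovered by swabbing comes from the layers that tape lifts off, and as few as about 15 strips can leave none detectable here. This does not prove sterility, since bacteria may persist beyond the swab's reach. Extra PCR cycles would amplify background too.

Locate your own limit, because the supporting data are sparse and laboratories' results are mixed. In three to five students, swab separate patches stripped 0, 5, 10, 15 and 30 times. Compare their qPCR signals with swab, tape and extraction blanks.

If signal is dependable at 10 but not at 15, take baselines from three patches at 0, 5 and 10 strips. This is a workable choice, with no proof that it is optimal. On the other buttock, make one 15-strip wound per visit and swab each only once. If the limit lies elsewhere, start with the deepest dependable level as the baseline and adjust the wounds to suit.

Record the blank-level swabs as having no load detectable above background, and exclude them as composition references.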